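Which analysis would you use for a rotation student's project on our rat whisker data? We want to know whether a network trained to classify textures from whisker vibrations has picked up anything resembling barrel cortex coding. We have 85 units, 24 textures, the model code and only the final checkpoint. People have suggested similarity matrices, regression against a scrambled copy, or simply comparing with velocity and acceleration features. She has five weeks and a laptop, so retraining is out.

I would use similarity matrices as the analysis, with an untrained network and the velocity and acceleration features as the two baselines. Twenty-four textures give 276 pairwise distances, there is little to fit, and it runs easily on a laptop. The untrained network tells her whether learning mattered, and the kinematics tell her whether the network captures more than simple vibration statistics.

She can make the control by instantiating the model code with its default initialization and 10 to 20 fresh seeds, which needs no training. That is safer than scrambling the checkpoint, which can leave mismatched normalization statistics and may saturate units, since trained weights are typically larger. Any vibration information lost that way would make learning look more important than it is. She should still check that the activations vary across textures, and look for saturated or silent units if early untrained layers score far below the same analysis run on the network's input.

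For the neural matrix, I would take spike counts in a fixed contact window and compute cross-validated Mahalanobis distances, using a diagonal noise estimate if the units were recorded separately. The Python package rsatoolbox handles this. Have her check split-half reliability first, since a matrix that does not replicate cannot distinguish models. For the network, average activations over the same window at four or five layers chosen in advance. For kinematics, use standardized RMS velocity and acceleration plus a few spectral band powers, ideally from the same whisker traces.

Compare matrices by Spearman correlation, then use partial correlation to ask whether the trained network's match survives controlling for kinematics. Get intervals on model differences by bootstrapping textures, since the 276 pairs are not independent. Only fairly large differences will be detectable, and finding that kinematics do about as well would still make a good rotation result.

Ridge regression is the better choice if you have whisker traces recorded simultaneously with the spikes and care about timing, which averaging discards. In that case she could use about 20 principal components per model and hold out whole textures. Otherwise, I would allow one week for the neural matrix, one for features, two for comparisons and the last for writing up.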